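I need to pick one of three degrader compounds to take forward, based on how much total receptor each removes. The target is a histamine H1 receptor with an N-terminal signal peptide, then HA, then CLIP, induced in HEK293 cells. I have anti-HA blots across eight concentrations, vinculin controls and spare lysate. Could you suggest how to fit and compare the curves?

Reblot before fitting. Even with denatured samples, anti-HA can miss the abundant mature form of such receptors, so your curves might describe only immature protein. Probe the spare lysate with CLIP-reactive anti-SNAP. Alongside it, run parental cells to exclude nonspecific bands, and cells given about 6 µM tunicamycin throughout induction, which replaces the mature, N-glycosylated band with a faster one. Calculate background-subtracted (mature + immature) / vinculin, scale to vehicle, and fit against concentration to compare maximal loss. Evidence across constructs is lacking, so check whether your HA patterns match before reusing them.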